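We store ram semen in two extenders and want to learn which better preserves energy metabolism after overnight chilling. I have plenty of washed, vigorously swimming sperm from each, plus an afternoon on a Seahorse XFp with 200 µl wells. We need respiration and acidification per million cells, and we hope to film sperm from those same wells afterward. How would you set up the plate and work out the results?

Leave the wells uncoated and use a dense suspension. During a reading, the probe encloses only 2 µl, so 99% of evenly dispersed swimmers go unmeasured. A load intended for attached cells would give very little signal, while attaching yours would hinder filming.

Begin with a pilot. Mouse sperm give stable rates at about eight million per well because oxygen recovers between readings. That figure is unverified for rams, so try two, four and eight million in duplicate.

Bring the sperm to 100 million/ml and dispense 20, 40 or 80 µl with wide-bore tips, leaving two wells blank. Centrifuge for one minute at 1,300 × g, reverse the plate and repeat. Remove the supernatant and resuspend in 200 µl of assay medium, filling the blanks too. The mouse medium is modified Tyrode's at pH 7.4 and 37°C, with NaCl substituted for bicarbonate and HEPES. Check that your cells tolerate both medium and spin.

After 12 minutes of equilibration, repeat a two-minute mix, one-minute wait and three-minute measurement. Average readings three through six, since the first two tend to be unstable. Choose a load with a clear signal, no drift and full rebound of raw oxygen. Incomplete rebound calls for longer mixing or fewer sperm.

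Compare extenders at that load. For basal respiration, subtract what persists after 1 µM each of rotenone and antimycin A. For glycolysis, subtract acidification persisting after 50 mM 2-deoxyglucose, bearing in mind that CO₂ contributes acid. Confirm these doses for rams, and spare the filming wells.

Finally, mix each well and count 10 µl. **The rate per million equals 10⁶ × measured rate / (sperm per µl × 2 µl).** Using the well total understates it about a hundredfold, while settling biases it upward. Film an equally aged aliquot alongside, because the run might affect motility.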